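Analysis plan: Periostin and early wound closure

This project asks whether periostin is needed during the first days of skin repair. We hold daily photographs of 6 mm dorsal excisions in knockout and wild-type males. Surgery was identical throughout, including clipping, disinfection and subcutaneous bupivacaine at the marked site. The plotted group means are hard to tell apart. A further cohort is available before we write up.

The existing cohort will be reported as showing no detectable difference under local bupivacaine, with masking possible and periostin's role unresolved. The drug can hold back early closure for days and remove a wild-type advantage without moving the final closure date. Shared exposure therefore need not cancel out, and enlarging the same design would preserve the bias.

We will instead randomise new mice of each genotype concurrently to saline or bupivacaine. All will receive the same veterinarian-approved alternative analgesia, which may itself influence healing.

For each mouse, f(t) will be wound area relative to day 0. The primary outcome will be the sum of [f(t) + f(t+1)]/2 for t = 0 to 4. We will estimate (knockout − wild type) under saline minus (knockout − wild type) under bupivacaine, with a 95% confidence interval. Existing variance will guide group sizes for that contrast.

Because published findings on the drug are mixed, we will infer masking only if it both slows our wild types and shrinks the genotype gap.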